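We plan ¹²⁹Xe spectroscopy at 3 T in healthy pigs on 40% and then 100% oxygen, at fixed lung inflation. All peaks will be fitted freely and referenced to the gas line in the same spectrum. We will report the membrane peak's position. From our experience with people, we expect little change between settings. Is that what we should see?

Magnet drift between scans is the usual concern, but referencing within each spectrum removes it.

Carrying a human expectation into pigs does give me pause, since such expectations fail when the species differ in the quantity predicted. Gene editors, for instance, underestimate how well distant repair templates work in a malaria parasite when they judge from other organisms. With xenon, the vulnerable quantity is the red cell shift. In pigs it falls with oxygenation, opposite to humans, apparently by about 2 ppm across your settings despite saturation, and so needs calibrating against arterial oxygen pressure.

That will probably happen in your animals, but you are reporting the membrane position, and your fit lets the red cell line move independently. Go ahead as planned, and expect the membrane peak near 197 ppm at both settings, differing by only about 0.1 ppm.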